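Spores that fail to inherit certain fission yeast genes get poisoned by them. I was struck to read that, during ordinary crosses, a related gene can pick up part of the killer's sequence, probably by gene conversion, and become an antidote. A supposedly standard stock then makes the killer look feeble.

My fly reading had a similar twist. An inbred parental stock, the natural control for asking whether a mother's mutation harms her embryos, can hatch badly itself. Mutant and control fail at similar rates for different reasons, and a real effect disappears. In both cases, I would have trusted a pedigree while something unlisted shaped the result.

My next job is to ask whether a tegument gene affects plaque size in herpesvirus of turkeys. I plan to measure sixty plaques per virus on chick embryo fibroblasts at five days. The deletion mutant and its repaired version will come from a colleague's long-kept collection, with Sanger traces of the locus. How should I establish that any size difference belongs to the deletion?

I am relying on a pedigree too. The mutant could be my yeast, carrying a compensating change. The repaired virus could be my fly control, sickly for its own reasons. Either would hide an effect, while an extra defect in the mutant could invent one. I can't predict which, if any, applies, and unlike the yeast workers I have no short list of related genes to inspect.

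So I must test whether the backgrounds match. Herpesvirus pairs with the right target alleles can differ by a dozen or more protein-changing mutations, though how often is unclear. I will sequence both working stocks in full, plus the parent if available, and keep passage minimal. For each variant I'll note its coding effect and read fraction, since intermediate fractions suggest a mixture. If only the deletion separates the pair, I can credit it. Otherwise I'll request a pair remade from one clone, and sequence that too.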